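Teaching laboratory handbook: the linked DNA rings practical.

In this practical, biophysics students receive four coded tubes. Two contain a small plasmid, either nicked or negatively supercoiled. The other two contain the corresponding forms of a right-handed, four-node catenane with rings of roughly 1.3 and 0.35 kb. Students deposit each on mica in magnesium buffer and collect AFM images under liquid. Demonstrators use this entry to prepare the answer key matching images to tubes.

1. Examine known plasmid samples first. The nicked one should be the more open, but expect the supercoiled one to have lost most of its solution crossings, because adsorption can convert writhe into twist.

2. If that loss is evident, provisionally key the more clustered catenane as nicked. Right-handed linking gives the large ring positive writhe, and a nicked ring can fold into a loop inside the small one. Negative supercoiling hinders that folding. Students who reuse the plasmid rule will therefore tend to swap these tubes.

3. Tally open, taut, bow-tie, clustered and unclassified shapes by counting crossing regions and their branches. Several crossings can merge into one spot, so spots alone are misleading.

4. Include molecules that cannot be traced, since dropping them removes the clusters you need. Compare whole populations, as either tube can contain either shape.

5. Check the key against known catenane aliquots whenever the buffer or construct changes. The reversal is documented for just one geometry with Mg²⁺, and the loop explanation remains provisional. Nickel preserves more writhe and may change the answer.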